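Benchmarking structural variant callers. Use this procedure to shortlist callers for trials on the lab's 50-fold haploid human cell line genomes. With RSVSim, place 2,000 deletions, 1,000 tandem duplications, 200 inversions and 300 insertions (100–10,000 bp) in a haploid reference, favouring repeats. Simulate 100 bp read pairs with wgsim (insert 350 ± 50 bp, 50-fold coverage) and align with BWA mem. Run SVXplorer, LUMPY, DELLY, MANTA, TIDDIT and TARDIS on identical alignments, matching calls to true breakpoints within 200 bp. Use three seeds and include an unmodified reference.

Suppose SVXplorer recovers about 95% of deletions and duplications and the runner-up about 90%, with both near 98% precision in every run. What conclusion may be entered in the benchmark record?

Consider a simulated fragment crossing a deletion junction. It is drawn from a haploid genome, so no normal allele dilutes its signal. It is read from both ends and aligned as a stretched pair or a clipped read, alongside dozens of others from the same junction. In a repeat it may be misplaced, but every caller receives it in the same state.

With fewer companions, that fragment might fall below one caller's support threshold before another's, changing the ranking. That would require substantially lower coverage, however, and the intended genomes are also haploid and sequenced to 50-fold. The single depth fits the decision being made.

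A real fragment would additionally experience shearing, ligation and possibly amplification, acquiring GC bias and chimeras that wgsim omits. Those could lower the scores or reorder close competitors, which is what the subsequent trials will examine. They give no reason to exclude the simulated leader. Its five-point advantage represents about 150 of 3,000 events per run, recurs across seeds and costs no apparent precision.

The record may state that, on simulated haploid 50-fold data with repeat-biased variants of 100–10,000 bp and a 200 bp matching tolerance, SVXplorer was the most sensitive of the six callers for deletions and tandem duplications, recovering about 95% against the runner-up's 90%, both at about 98% precision. It should be shortlisted for the cell line trials, reasonably alongside the runner-up. These figures do not rank performance on inversions or insertions.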